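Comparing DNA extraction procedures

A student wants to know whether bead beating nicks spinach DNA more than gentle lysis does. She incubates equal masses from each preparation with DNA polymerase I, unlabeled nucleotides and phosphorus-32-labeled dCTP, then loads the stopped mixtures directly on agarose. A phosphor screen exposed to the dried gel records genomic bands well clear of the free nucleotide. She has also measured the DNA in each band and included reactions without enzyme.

She can compare the bands as planned. Direct loading becomes misleading when a fluorescent dUTP stock, such as CF680R-dUTP, contains fluorescent impurities that travel with genomic DNA. Those reactions need a P30 spin column first. Her label is radioactive, so that source of signal is absent. She should subtract the matching enzyme-free intensity from each band, divide by its DNA mass, and take the ratio of bead-beaten to gently lysed material. Within the assay's linear range, a ratio reproducibly above one indicates more nicking.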